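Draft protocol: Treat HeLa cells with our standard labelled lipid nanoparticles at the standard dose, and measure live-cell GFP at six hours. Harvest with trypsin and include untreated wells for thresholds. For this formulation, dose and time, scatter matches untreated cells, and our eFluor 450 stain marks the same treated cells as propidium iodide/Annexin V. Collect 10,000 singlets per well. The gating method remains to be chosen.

Comments: Autofluorescence could be mistaken for weak GFP, but the untreated wells establish that background. The draft also resembles assays in which a treatment injures cells that then pass as healthy. Nanoparticles can create low-forward-scatter cells that carry cargo, barely express and partly evade eFluor 450, depressing the apparent transfection rate.

That error requires damaged cells that the dye misses. Here scatter is unchanged and the stains agree on treated cells under these very conditions, so ordinary gating is sufficient.

1. Stain with eFluor 450 at the established dilution, and wash.
2. Draw the usual scatter gate, excluding debris and doublets.
3. Keep the dye-negative cells.
4. Set thresholds on untreated wells, and report particle uptake and percentage GFP-positive.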